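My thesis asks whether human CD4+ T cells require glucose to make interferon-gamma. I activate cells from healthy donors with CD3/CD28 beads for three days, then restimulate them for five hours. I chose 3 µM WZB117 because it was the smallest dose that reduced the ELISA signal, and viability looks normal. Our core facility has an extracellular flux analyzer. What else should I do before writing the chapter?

Find out whether that dose also suppresses respiration. In these cells, WZB117 can reduce oxygen consumption (OCR) from 1 µM, yet it abolishes glucose-driven acidification (ECAR) only around 100 µM. Not every lab finds this, and the consequence for cytokines is unsettled, so test your own donors.

Take baseline readings with glutamine but no glucose. Inject vehicle or 1, 3, 5, 12.5, 25, 50 or 100 µM into separate wells and follow them for 25 minutes. Any OCR loss here is independent of glucose import. Next inject glucose to 1 g/L and then 2-deoxyglucose to 4.5 g/L.

A usable dose must remove most of the ECAR rise while leaving pre-glucose OCR and viability within the vehicle range. It must also stay selective for five hours in your culture medium.

WZB117 will probably offer no such dose, so plan to base the chapter on glucose withdrawal and add-back. Also check whether a respiratory inhibitor, matched to the OCR loss at 3 µM, reproduces your interferon result.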